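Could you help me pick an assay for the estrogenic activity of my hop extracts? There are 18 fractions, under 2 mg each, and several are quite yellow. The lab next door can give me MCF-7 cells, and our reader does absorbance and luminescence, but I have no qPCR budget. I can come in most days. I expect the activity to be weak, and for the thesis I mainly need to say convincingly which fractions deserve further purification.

I'd use the MCF-7 proliferation assay (E-screen) with sulforhodamine B staining. It's sensitive, needs little material, and washing removes most of the yellow color before you read absorbance.

- Deprive cells for four days in phenol red-free medium with 5% charcoal-stripped serum, then seed 3,000 per well in 96-well plates.
- First confirm at least twofold growth with 1 nM estradiol, because MCF-7 stocks vary considerably. If it falls short, try 1,000 cells per well and complete daily medium changes to remove secreted factors that can blunt the response. The benefit is uncertain in stripped serum, so compare schedules and check that fulvestrant still blocks the response.
- Dissolve fractions at 10 mg/mL in DMSO and test 0.001 to 10 µg/mL in tenfold steps, in triplicate, with DMSO constant at 0.1%. Include vehicle, an estradiol curve and cell-free fraction blanks.
- Treat for six days, refeeding every two (or daily if that helped), then fix, stain and read near 560 nm.
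- Retest hits with and without 100 nM fulvestrant. Loss of stimulation is your evidence that the estrogen receptor is responsible.

Prioritize fractions with dose-dependent, fulvestrant-sensitive growth in three independent runs, ranked by potency and percentage of the estradiol maximum. Also test negatives with estradiol added, since xanthohumol and bitter acids can suppress growth and mask activity. A standard of 8-prenylnaringenin, the main hop estrogen, helps you check by HPLC whether you're rediscovering it.

If you can borrow T47D-KBluc reporter cells and afford luciferase substrate, their 24 hour assay is better when toxicity obscures growth or your MCF-7 respond poorly.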